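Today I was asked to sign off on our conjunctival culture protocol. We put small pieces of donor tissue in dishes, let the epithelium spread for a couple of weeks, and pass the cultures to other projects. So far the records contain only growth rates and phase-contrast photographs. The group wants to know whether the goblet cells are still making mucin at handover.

The natural first move is to stain the final dish for MUC5AC and perhaps test its medium. Both could reassure me wrongly. An outgrowth can give those signals when its transcript is gone and its full-size protein is barely visible, perhaps because old granules are still emptying.

Above all, I need a starting point. I'll freeze RNA and protein from each donor's fresh epithelium, then take sister outgrowths at one and two weeks with the tissue pieces removed. Without the fresh sample I would miss the steep early loss.

I'll follow MUC5AC mRNA against several stable reference genes, believing a blank only if those genes and the fresh target amplify. On reduced blots I'll measure the smear near 500 kDa and higher, since smaller bands can outlast it. I'll measure lectin-reactive mucin in cells and medium separately, matching collection times and correcting for cell protein.

I'll sign only if transcript and large protein remain evident and all four readings hold up. Nobody has validated thresholds, so mine must come from pilot donors and replicate scatter.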